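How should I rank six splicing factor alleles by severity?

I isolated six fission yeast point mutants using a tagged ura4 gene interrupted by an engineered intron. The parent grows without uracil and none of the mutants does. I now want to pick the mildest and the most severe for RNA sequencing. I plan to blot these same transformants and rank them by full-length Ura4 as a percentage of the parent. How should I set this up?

Best answer: First check that the parent gives a strong band. Growth needs less Ura4 than a blot does, so a reporter that stops all six mutants growing may barely splice in the parent. You would then be ranking background.

If the band is faint, try branchpoint to 3′ splice site distances of roughly 12, 16, 21 and 30 nucleotides, plating and blotting each strain. Rank the alleles on an intermediate construct with a clear parental band and reduced mutant bands, even if every strain carrying it grows. Keep your original for plates.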